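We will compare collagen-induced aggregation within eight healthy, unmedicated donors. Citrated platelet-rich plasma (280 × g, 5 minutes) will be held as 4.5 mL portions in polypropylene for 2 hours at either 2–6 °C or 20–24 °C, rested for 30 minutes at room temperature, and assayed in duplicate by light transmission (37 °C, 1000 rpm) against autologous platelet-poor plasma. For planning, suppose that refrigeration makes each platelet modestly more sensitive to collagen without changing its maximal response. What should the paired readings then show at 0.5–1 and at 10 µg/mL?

If this comparison misled you despite good duplicates and proper blanks, I would look first at what remained in suspension after storage. Chilled platelets can clump or stick, and because each sample is scaled between its own starting turbidity and platelet-poor plasma, a depleted sample would still calibrate normally. Fewer platelets could then weaken the low-dose response and conceal the sensitisation.

However, light transmission aggregation is fairly tolerant of platelet count across the usual range, becoming unreliable mainly below roughly 150 × 10⁹/L. Typical plasma from healthy donors would need to lose, as a rough estimate, a third to a half or more of its platelets to get there. Two hours in citrate and polypropylene is unlikely to do that. There is no freezing to lyse the cells, adhesion is limited, and substantial clumping is chiefly a problem of longer cold storage. A count after the rest would confirm this, without any need to dilute the samples to match.

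The other candidate is a temperature difference at assay, since 4.5 mL may still be slightly cool after 30 minutes on the bench. The usual few minutes of prewarming in a small cuvette at 37 °C will remove that.

On your assumption, I would therefore expect a modest leftward shift in the dose-response curve. At 0.5–1 µg/mL, where the curve is usually steep, refrigerated samples should show greater aggregation than their paired controls, probably with a shorter lag and steeper slope. The size will vary among donors, and anyone already near maximum at 1 µg/mL may show it only at 0.5. At 10 µg/mL, both samples should reach essentially the same plateau, roughly 70–90%, with paired differences near zero.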